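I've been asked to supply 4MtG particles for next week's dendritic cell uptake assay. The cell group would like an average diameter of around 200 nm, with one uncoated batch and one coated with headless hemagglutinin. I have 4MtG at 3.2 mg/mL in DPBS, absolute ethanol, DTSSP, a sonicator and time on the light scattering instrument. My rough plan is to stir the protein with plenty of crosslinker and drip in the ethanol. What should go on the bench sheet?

I need to change the order first. It is tempting to think that early DTSSP will catch the particles while they are small, but 4MtG particles grow larger the more DTSSP is present during desolvation. They form smaller without it. I wouldn't get far by adjusting the ratio of ethanol to protein solution either, as that has only a weak effect. So I'll form the particles first and fix them afterward in buffer.

This is what I'll do for each batch.

1. I'll put 1.2 mL of the 4MtG stock in a vial, with no DTSSP.
2. I'll drip in 4.8 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature.
3. I'll pellet the particles at 15,000 × g for 15 minutes at room temperature and remove the supernatant.
4. I'll sonicate the pellet into 1 mL of DPBS. For the coated batch, I'll include headless hemagglutinin here at about 3 mg/mL.
5. Now I'll add DTSSP to 5 mM and stir for one hour at 4 °C.
6. I'll quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes.
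7. I'll pellet at 20,000 × g for 30 minutes at 4 °C and sonicate into 1 mL of DPBS.

I expect averages of roughly 200 nm by light scattering. Unfixed particles might partly dissolve when I resuspend them, so I'll measure protein recovery along with size. The cell group needs that number anyway to dose by the protein actually in the suspension. I'll use identical sonication settings for both batches.

If the uncoated batch redissolves, I'll try the lowest early DTSSP dose that preserves it. Otherwise, I'll hand over both late-fixed batches, each labeled with its diameter and measured protein concentration.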